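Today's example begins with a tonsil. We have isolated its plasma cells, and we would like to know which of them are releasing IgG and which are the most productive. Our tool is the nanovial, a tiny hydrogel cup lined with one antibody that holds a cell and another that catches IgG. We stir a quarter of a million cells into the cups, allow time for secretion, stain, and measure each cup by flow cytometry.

Now, whose IgG is in a given cup? During loading, every cup is open to the same liquid. A warm plasma cell puts out around ten thousand antibodies a second, so even a small remainder of that on ice can paint the cups of cells that make no IgG. Once caught, it stays through every wash. So we intercept it in solution, and we put the interceptor in first.

At the bench, you clean up the cells on a density gradient, wash them, and chill them in 50 microliters. Add 1.4 micrograms of anti-IgG in 5 microliters, which makes roughly 25 micrograms per milliliter. Buy it unconjugated, since biotin could fasten it to the cups' streptavidin. Do not wash yet. Pipette the whole mixture through a pellet of 350,000 cups for thirty seconds on ice, add a milliliter of cold biotin-free medium, and leave it on ice for an hour.

Next, the blocker has to go, because it would grab the real signal just as readily. Pour everything onto a 20 micrometer strainer and give it two cold one-milliliter rinses. Flip the strainer, flush with two milliliters into a buffer-precoated tube, and spin at 300 g for five minutes at four degrees.

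Only now do you add warm, blocker-free medium. Rotate at ten rpm and 37 degrees for half an hour, then stain on ice. Why so short? A full cup cannot get brighter, and given time, the middling cells catch up with the best.

Include surface IgM and IgA stains. Those cells' cups, and the empty ones, should resemble cups that never saw cells. You can draw your gate at those cells' ninetieth percentile, accepting that one in ten will cross it. And since this dose has had little testing, run an unblocked tube alongside. You want blocking to lower the negatives and leave the bright cells bright.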